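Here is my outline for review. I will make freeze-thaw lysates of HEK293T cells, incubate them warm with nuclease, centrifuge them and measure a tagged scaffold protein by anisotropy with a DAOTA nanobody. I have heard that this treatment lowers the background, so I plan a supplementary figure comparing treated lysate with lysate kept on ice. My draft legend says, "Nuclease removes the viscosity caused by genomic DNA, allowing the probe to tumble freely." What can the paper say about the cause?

Your two samples differ in both enzyme and warming, so the figure can credit only the combined step. That step does lower background in this system, and soluble DNA and RNA are the probable source. However, a warm incubation may itself break down or precipitate interfering material. Viscosity is also just one possible mechanism, with binding of nucleic acids to the dye or nanobody being another, and an enzyme that digests both DNA and RNA cannot single out genomic DNA.

Run the experiment this way:

1. Freeze-thaw 1.5 × 10^7 cells three times in 300 µL of pH 7.2 PBS supplemented with 5 mM MgCl2, Triton X-100 and protease inhibitors.
2. Make three equal aliquots. One stays on ice, one is warmed without enzyme, and one is warmed with UltraNuclease at 2 µL per 10^7 cells. Warm for 1.5 hours at 37 °C.
3. Clear each at 20,000 × g for 20 minutes at 4 °C.
4. Measure an irrelevant DAOTA nanobody in each supernatant and in buffer.
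5. Verify that the scaffold protein survives, for example by immunoblot.

If only the enzyme aliquot drops, you can write that nucleic acids are implicated, without specifying how they act. If both warm aliquots drop equally, attribute the improvement to the incubation, possibly acting through endogenous nucleases. If all three stay high, investigate failed digestion, viscosity from other cell contents, optical background and nonspecific binding. A treated value that remains somewhat above buffer is no surprise.

Take any detection limit you report from treated, target-free lysate at the working concentration. Add the enzyme-free warm aliquot to the figure, and, provided you see the expected drop, use this legend unless the controls justify more: "Incubation with nuclease at 37 °C before centrifugation lowered background anisotropy, which probably arises from soluble nucleic acids."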